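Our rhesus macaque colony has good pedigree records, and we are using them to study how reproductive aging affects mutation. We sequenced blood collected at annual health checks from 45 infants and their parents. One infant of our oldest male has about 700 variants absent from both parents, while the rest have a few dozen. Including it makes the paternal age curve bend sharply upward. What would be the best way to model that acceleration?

Plot that infant's variants along the genome before fitting any curve. If most occupy a single tract, suspect that a parent carries them in the germline but has lost them from blood through expansion of a cell with a deletion. Such calls have excellent quality and allele fractions near one half, so tightening filters on the infant will not help.

Across the tract, calculate heterozygous divided by homozygous genotypes for both parents and compare with other colony members. Search the parent with a depressed ratio for traces of the infant's alleles, including at candidates your caller discarded. Coverage may be reduced, although it need not be if the loss is copy-neutral. An archived nonblood sample showing heterozygosity would settle the matter. The frequency of this problem in macaques is not well established, so let these checks decide.

If loss is confirmed, see whether the count outside the tract is ordinary for the parents' ages, then refit without this trio. Even a dispersed excess in one infant would not establish acceleration with age.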